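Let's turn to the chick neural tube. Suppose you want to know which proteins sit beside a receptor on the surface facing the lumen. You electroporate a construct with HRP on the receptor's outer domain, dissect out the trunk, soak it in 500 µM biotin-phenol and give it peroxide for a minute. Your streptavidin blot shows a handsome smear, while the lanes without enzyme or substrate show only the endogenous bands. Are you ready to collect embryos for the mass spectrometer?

An experienced eye goes straight to the other side of that epithelium, where there is a basement membrane. Matrix offers plenty of tyrosines for radicals to attack. You've read that labelling reaches 20 to 300 nanometres, yet in tissue this recipe can put the brightest signal micrometres away. We think the radicals use up nearby targets and keep travelling. Your blot can't reveal that, because leaving out enzyme or substrate abolishes near and distant labelling alike.

So first, look. Stain receptor and biotin together, image the full thickness of the wall, and measure how far apart the peaks are. Your luminal bait is useful here, since a basal one would look right whatever happened.

Second, and this matters most, make fewer radicals. Try 500, 50, 40, 20 and 10 micromolar, always with a 30-minute soak and one minute in 1 millimolar peroxide. Go all the way down, because a tenfold cut may be too little. Alternatively, quench at 15 seconds. If the lumen looks dim, resist adding substrate or detergent until you've inspected the matrix.

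Third, score each cell. Take luminal intensity minus background, and divide by matrix intensity minus background. You want a high ratio, overlapping peaks and a signal you can detect every time.

Fourth, if you see distant label, treat a labelled, fixed sample with 0.05 percent collagenase for 30 minutes. Signal on the matrix should disappear. Then turn up the laser and look for faint labelling at the receptor.

Finally, start over whenever you change the preparation or the compartment. Whole embryos may need more substrate, and a Golgi bait may need less.

These numbers come from a little imaging in one fly tissue, and the benefit hasn't been confirmed by mass spectrometry. Collect your embryos once your own pictures show the biotin on the receptor.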